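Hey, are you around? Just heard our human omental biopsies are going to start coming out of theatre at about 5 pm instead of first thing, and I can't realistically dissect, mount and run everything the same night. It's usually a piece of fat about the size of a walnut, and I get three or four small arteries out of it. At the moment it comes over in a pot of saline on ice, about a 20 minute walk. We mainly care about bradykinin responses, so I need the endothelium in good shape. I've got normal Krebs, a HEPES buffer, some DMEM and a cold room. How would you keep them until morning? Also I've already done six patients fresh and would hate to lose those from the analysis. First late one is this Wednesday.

I'd keep them overnight at 4 °C and mount them first thing. Small human arteries are commonly stored this way, and endothelial responses usually hold up well into the next morning.

For Wednesday, I'd do this:

- Send theatre a pot of cold buffer to replace the saline, which is acidic and has no glucose or calcium.
- On arrival, rinse off the blood and cut away any cauterized tissue. Leave the arteries in their fat, dividing the lump into a few pieces if you can avoid the vessels.
- Store it in 50 to 100 mL of your HEPES buffer, provided it's a full physiological salt solution with glucose and calcium, at pH 7.4 when cold. Keep it submerged in a closed pot in the cold room, where it can't freeze.
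- Next morning, dissect cold, mount in Krebs, warm gradually and allow about an hour before normalizing. Then run your usual KCl and bradykinin checks.

Pre-gassed Krebs in a full, tightly capped bottle is a good alternative, though its pH climbs if CO2 escapes. I'd skip the DMEM, which goes alkaline in air and offers little in the cold. If mornings are tight, you can dissect in the evening and store the arteries unmounted.

You shouldn't need to lose your six fresh patients. Record storage time and transport solution for every sample, and make sure your comparison groups don't end up split into fresh and stored. For three or four biopsies, try to run one or two arteries fresh, even if it means a late night with just a bradykinin curve, and the rest next morning. Similar pEC50 and maximum values would support pooling, with storage as a covariate and a stored-only sensitivity analysis. If they clearly differ, report the fresh six separately.

Avoid excluding vessels just for poor bradykinin relaxation, since that's your outcome, and check before Wednesday that your ethics approval covers overnight storage.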